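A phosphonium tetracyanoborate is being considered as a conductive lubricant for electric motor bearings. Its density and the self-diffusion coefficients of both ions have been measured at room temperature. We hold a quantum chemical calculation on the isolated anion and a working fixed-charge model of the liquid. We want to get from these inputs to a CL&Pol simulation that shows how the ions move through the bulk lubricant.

Begin with the observable. Diffusion follows from ⟨Δr²⟩ ≈ 6Dt at long times, and displacements depend on local electric fields. A site of polarizability α adds an energy −αE²/2, so a field error δE contributes about −αE·δE. Fixed-charge simulations lack this term and cannot test it.

CHELPG chooses charges to match the potential outside an ion, leaving interior atoms loosely determined. Induction could magnify those errors. That explanation is tentative, but the practical risk for tetracyanoborate is aggregation, with D too small by a factor of around four to seven. We therefore derive charges from the electron density ρ itself.

First, assign atom i a weight using free-atom densities:

w_i = ρ_i⁰ / Σ_j ρ_j⁰.

For nuclear charge Z_i at position R_i, its Hirshfeld charge and dipole in atomic units are

q_i = Z_i − ∫w_i ρ dr and μ_i = −∫(r − R_i)w_i ρ dr.

Keeping only q_i would discard μ_i, so place corrections c_ij on that atom and its neighbors, requiring

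Σ_j c_ij = 0 and Σ_j c_ij(R_j − R_i) = μ_i.

Then Q_j = q_j + Σ_i c_ij is the atomic dipole moment corrected Hirshfeld (ADCH) charge, which Multiwfn calculates from the optimized anion's wavefunction.

Symmetry requires averaging equivalent atoms, and the unscaled ionic charge requires Q_B + 4Q_C + 4Q_N = −1. Assign these before creating Drudes, giving Q_core = Q − Q_Drude.

Finally, explicit induction calls for shallower Lennard-Jones wells. Apply ε′ = kε, with the CL&Pol factor k, exclusively to cation–anion pairs, and confirm this in the coefficient file. This restriction is empirical but crucial: weakening like-ion wells too expands the liquid and overshoots D by roughly ten to twenty times.

Test the result against measured density and diffusion, and see whether polarization increases short-range anion–anion contacts in the radial distribution function. If it clusters and slows, vary the anion charges alone. If it expands and speeds up, revisit the scaling. These tests are needed because support extends only to a couple of phosphonium salts at 298 K.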